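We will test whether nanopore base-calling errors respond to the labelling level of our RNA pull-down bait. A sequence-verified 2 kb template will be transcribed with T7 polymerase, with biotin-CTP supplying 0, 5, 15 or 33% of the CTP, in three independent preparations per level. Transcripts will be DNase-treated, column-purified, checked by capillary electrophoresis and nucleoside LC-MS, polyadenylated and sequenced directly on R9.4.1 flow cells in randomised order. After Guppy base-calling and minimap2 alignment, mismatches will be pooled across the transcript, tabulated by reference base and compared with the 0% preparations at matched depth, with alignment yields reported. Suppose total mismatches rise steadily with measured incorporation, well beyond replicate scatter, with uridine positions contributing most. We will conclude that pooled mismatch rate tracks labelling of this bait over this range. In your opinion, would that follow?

Seeing errors at uridine when the label is on cytidine makes me ask how much RNA the pore senses at once. An R9.4.1 signal reflects roughly five neighbouring bases, and a bulky biotin linker can disturb both current and motor timing. A labelled cytidine can therefore cause miscalls at nearby positions. With roughly even base composition, about two thirds of uridines have a cytidine within two bases, and uridine calls are already error-prone in this chemistry. Their prominence is plausible without any uridine being modified, and pooling across the transcript captures those displaced errors.

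Next I wonder whether the response would hit a ceiling. A 2 kb transcript has roughly 500 cytidines, giving about 25, 75 and 165 labels if T7 shows no preference, and probably fewer in practice. Roughly 6, 17 and 35% of five-base windows would then contain a label. That leaves room for a graded rise above a background of several percent mismatches. Polymerase discrimination does not undermine the comparison, because LC-MS measures actual incorporation.

Heavily labelled molecules might stall or fail to align, leaving reads that underrepresent the label. However, random incorporation gives a fairly narrow spread, roughly 165 plus or minus ten at the top level, so there is little lightly labelled material to select. Losing the worst reads would tend to flatten the trend, and alignment yields will be reported. Free biotin-CTP could inflate the LC-MS values, but column purification should remove most of it, and it would not generate mismatches. The analogue might also cause some true transcription errors, though T7's usual rate of roughly one in ten thousand would need to rise about a hundredfold to compete.

I am fairly confident that the conclusion would follow, and I would go ahead as planned. The risk of a spurious trend looks low, because your claim concerns only pooled mismatches for this bait over the measured range and does not depend on errors landing on the labelled bases.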